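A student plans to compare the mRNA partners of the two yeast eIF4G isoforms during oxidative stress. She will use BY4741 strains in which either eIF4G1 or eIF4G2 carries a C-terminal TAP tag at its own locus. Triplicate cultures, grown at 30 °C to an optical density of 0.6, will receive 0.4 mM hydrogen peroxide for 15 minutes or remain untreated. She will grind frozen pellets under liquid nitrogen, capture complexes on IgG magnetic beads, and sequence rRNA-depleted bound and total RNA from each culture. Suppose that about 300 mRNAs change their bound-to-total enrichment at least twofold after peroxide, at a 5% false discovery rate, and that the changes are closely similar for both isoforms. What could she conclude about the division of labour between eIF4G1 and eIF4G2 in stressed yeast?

Let's start with what we are measuring. Dividing bound RNA by total RNA from the same culture tells us how strongly each message is represented in eIF4G complexes for its abundance. We are therefore following redistribution of each isoform among mRNAs, with stress-induced changes in transcript levels accounted for.

Could the tags make the two isoforms look alike? They would have to erase a real difference in selectivity, or distort the stress response enough to hide one. Each protein is expressed from its own promoter, and the C-terminal tag leaves the Pab1, eIF4E and eIF4A binding regions intact. Peroxide also inhibits translation largely through Gcn2 phosphorylation of eIF2α and effects on elongation, neither of which should depend on the end of eIF4G. We might get a modest change in protein level or depth of repression, but that is unlikely to manufacture matching changes across 300 messages. Comparing polysome profiles with untagged BY4741 would be a simple confirmation.

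We might also ask whether complexes exchange partners after lysis, blurring the distinction. Some exchange is possible without crosslinking, but frozen grinding and a prompt, cold capture limit it. To explain the result, it would have to erase isoform preferences almost completely while leaving a reproducible stress signature, which is less likely than two related proteins responding similarly.

So we can conclude that eIF4G1 and eIF4G2 change their mRNA associations in much the same way after 15 minutes in 0.4 mM peroxide. That supports largely overlapping roles, with no sign that either is a specialist for selecting stress messages under these conditions. Because we measured relative association, it leaves open whether they contribute equally to protein output or can fully replace one another.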